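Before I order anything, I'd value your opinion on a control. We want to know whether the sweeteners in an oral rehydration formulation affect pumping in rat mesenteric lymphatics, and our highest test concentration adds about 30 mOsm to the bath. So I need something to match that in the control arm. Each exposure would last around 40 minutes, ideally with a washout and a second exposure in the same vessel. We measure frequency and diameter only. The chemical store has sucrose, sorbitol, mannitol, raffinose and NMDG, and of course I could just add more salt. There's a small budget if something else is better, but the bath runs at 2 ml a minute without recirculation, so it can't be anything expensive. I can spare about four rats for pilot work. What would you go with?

I'd use mannitol from your store and order nothing, but check that it holds up for 40 minutes. It barely enters cells, is poorly metabolised, leaves the ion concentrations unchanged and washes out readily. In rat diaphragm lymphatics, though, it is only dependable for about 20 minutes, and mesenteric vessels may differ. Add 30 mM (5.5 g/L) to your normal saline, then adjust to within about 3 mOsm/kg of the measured top test solution. Each 40 minute exposure uses 80 ml, or less than half a gram.

The alternatives have narrower uses:

- Sucrose at 30 mM (10.3 g/L) is a good impermeant second control, provided it isn't in your formulation. Use it instead if mannitol is an ingredient.
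- Raffinose is the fallback if both are ingredients, but costs more.
- Avoid sorbitol. It slows rat diaphragm lymphatics even at constant osmolality, so it could hide a real sweetener effect.
- Extra NaCl (about 16 mM) or NMDG chloride changes ionic strength and chloride, which matters for lymphatic pacemaking, so I'd avoid both.

With the four rats, aim for two vessels each. Hold pressure at about 3 cmH2O and 37°C, equilibrate in mannitol-free saline until pumping is steady, and record a 20 minute baseline. Give one vessel mannitol and the top test concentration, separated by a 30 minute washout, and reverse the order in half the rats. Use the second vessel for mannitol versus sucrose in two rats, and plain saline switches in the other two to reveal drift and switching artefacts. If mannitol drifts away from sucrose or turns erratic, shorten all exposures to the period where they agree. Only start the second exposure once frequency is back within about 15% of baseline, and otherwise move to one exposure per vessel.

Compare the last 10 minutes of each exposure with its preceding baseline, but look at the first few minutes too, since 30 mOsm can itself alter pumping. If the sweeteners match mannitol, osmolality is the likely explanation. Bear in mind that solutes that enter cells, such as glucose or erythritol, can shrink them less than mannitol at equal osmolality, so a difference that fades during exposure may still be osmotic. High glucose can itself slow pumping, at least in mouse vessels, so match any glucose from the formulation in both arms. Make all solutions from one batch of saline, warmed and gassed identically.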